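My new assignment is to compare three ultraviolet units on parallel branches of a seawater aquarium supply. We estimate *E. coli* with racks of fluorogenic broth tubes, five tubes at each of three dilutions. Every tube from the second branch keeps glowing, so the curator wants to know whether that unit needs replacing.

Fluorescence only shows me enzyme activity, which some marine bacteria share. One of them colonizing the second outlet could light whole racks repeatedly while the other branches register real *E. coli*. Each rack therefore needs its own check before disposal. I'll pick positive tubes at random across the dilutions and test them by species-specific PCR. Should any fail, I'll test all that rack's positives and derive the most probable number from the confirmed pattern. My verdict on the lamp will wait for those numbers.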